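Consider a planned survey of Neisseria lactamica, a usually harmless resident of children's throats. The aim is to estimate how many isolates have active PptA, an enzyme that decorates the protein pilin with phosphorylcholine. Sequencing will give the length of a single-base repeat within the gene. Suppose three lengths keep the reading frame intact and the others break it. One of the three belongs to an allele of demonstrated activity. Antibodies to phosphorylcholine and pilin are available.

It is tempting to count all three intact lengths as active. In the related species Neisseria meningitidis, however, PptA modifies pilin with an eight-base repeat and adds nothing detectable with eleven, although both are in frame. Whether N. lactamica behaves alike is unsettled. If it does, counting intact frames will inflate the estimate, so the two unproven lengths need a direct assay.

1. List the lengths. Call frameshifted genes OFF and copies of the proven allele ON. Leave the other in-frame lengths unresolved.
2. Grow a few independent isolates of each unresolved length, together with active and frameshifted controls. Resequence the repeat from these very cultures, because its length can change during growth.
3. Probe blots of denatured protein for phosphorylcholine. Sugars on meningococcal pilin can weaken the signal from intact colonies, and similar masking here would make active isolates look inactive. Denaturing removes that interference, but the blot does not show what is exposed on the cell surface.
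4. Probe for pilin too. A cell that has stopped making pilin gives a blank whatever the state of its enzyme.
5. Interpret the blots only if the active control is positive and the frameshifted control is negative. Call a length ON if it is consistently positive. If it is consistently negative with pilin present, call those isolates OFF, without concluding that length is the cause. If isolates disagree, keep the length unresolved and inspect other genes in the pathway.

While the blots are pending, the first thing to try is to record frame and function separately and report the active fraction as A/N to (A + U)/N. Here A is the number of ON isolates, U the number unresolved and N the total. Proceed if the survey's conclusion holds across that range. Otherwise, assay the commonest unresolved length first.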